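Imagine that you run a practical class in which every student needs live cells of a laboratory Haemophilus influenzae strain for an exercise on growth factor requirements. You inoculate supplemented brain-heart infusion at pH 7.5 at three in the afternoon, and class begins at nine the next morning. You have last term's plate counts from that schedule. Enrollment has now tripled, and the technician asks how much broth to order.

Most people would simply triple the volume. But those counts came from broth that the cells acidify overnight. They tolerate a start at pH 9.0, which can leave about four times as many alive at 18 hours, so your present volume might suffice. The evidence is narrow, so check your strain. Adjust cooled, autoclaved, ornithine-free broth to 7.5, 8.5 and 9.0 with NaOH, filter, supplement freshly, and inoculate equally. Plate at class time on three days. Then divide the live cells you need by the best condition's CFU/ml to get your volume.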